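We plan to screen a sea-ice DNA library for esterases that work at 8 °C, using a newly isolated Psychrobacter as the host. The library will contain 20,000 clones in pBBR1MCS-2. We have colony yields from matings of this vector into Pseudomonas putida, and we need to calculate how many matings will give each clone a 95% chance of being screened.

Your yields come from another genus, and pBBR1MCS-2 may not replicate in Psychrobacter. With equally represented clones, M matings yielding Y colonies each give coverage of 1 − exp(−MY/20,000), so 95% requires M ≈ 60,000/Y. But Y equals deliveries multiplied by the probability of establishment. Without replication, no number of matings suffices. Before building the library, choose a shuttle with a native Psychrobacter replicon. Because laboratories' results differ and plain pBBR1 sometimes works, test both empty in your isolate. Confirm intact plasmid and retention, then measure Y with a pilot library in the validated backbone.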